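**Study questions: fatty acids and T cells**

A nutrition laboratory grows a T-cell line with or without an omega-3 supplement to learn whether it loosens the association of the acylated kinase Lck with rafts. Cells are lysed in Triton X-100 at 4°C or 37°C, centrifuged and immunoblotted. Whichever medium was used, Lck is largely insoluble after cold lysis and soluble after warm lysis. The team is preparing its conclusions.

**1. Has the supplement been shown to have no effect?**

No. Both readings may be at their limits. A feeble association can be enough to keep Lck insoluble at 4°C, whereas a firm one still breaks at 37°C. The design favors finding no difference.

**2. Which experiment would be more informative?**

Add an extraction near the transition. Using unsupplemented cells, scan a range of temperatures for the first sign of Lck release. Center the scan on 20°C, remembering that this figure rests on slim evidence from another organism. Then extract both groups at the selected temperature in a controlled block for an identical time, such as 10 minutes. For three or more independent cultures each, calculate (pellet band − background)/(soluble band − background) and apply Welch's t-test. Retain the extremes, and verify that a cytosolic marker stays soluble.

**3. What would a lower ratio in supplemented cells, only at that temperature, mean?**

Association would be reduced without being lost. Altered lipids, anchoring proteins or acylation could each explain it. Confirm membrane localization by microscopy, and treat detergent resistance as indirect evidence about living rafts.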